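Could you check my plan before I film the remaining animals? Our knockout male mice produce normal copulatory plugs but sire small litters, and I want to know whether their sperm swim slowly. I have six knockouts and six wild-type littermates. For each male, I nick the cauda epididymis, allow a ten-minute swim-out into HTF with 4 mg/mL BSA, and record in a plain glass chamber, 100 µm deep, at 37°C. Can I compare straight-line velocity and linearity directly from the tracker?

Yes, you can. Plain glass becomes a problem with ejaculated mouse sperm, most of which stick by the head when fresh, even in BSA, and drag the velocity readings down. Those samples need a nonadhesive surface checked with fresh ejaculate. Yours come straight from the cauda into albumin, so few should attach.

Keep your current chambers. Film every sample at the same interval after swim-out, use identical tracker settings and look over the videos as you normally would. Then average each measure within each male and compare the genotypes with males as your replicates.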